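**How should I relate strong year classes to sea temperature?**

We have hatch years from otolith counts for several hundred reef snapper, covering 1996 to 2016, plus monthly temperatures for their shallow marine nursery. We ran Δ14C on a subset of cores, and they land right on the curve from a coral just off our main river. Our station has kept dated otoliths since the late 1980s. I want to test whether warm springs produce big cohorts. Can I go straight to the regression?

**Best answer**

Check the hatch years first, because you could be pairing cohorts with the wrong springs. Your coral may carry more radiocarbon than local fish did in the same year, river or no river. On a falling curve, landing on a high coral means your hatch years are too late and your fish are older than you think.

The displacement is about (coral Δ14C − known-age otolith Δ14C)/|slope|. Just 5‰ amounts to roughly two years, enough to erase a temperature effect or create a false lag.

Your collection lets you measure it. Pull 25 to 30 adult otoliths spread over several sites and thirty years, and sample the outer 0.2 mm or so of the ridges next to the sulcus. Fit their Δ14C against the middle of each sample's growth period, then compare both height and slope with the coral.

Next, score your cores against the new line by summed squared residuals, trying every whole-year age shift from −3 to +3. If zero wins, keep your hatch years. Otherwise, revisit the counts before assigning cohorts. If two shifts score similarly, run the temperature regression under both and report whether the conclusion changes.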